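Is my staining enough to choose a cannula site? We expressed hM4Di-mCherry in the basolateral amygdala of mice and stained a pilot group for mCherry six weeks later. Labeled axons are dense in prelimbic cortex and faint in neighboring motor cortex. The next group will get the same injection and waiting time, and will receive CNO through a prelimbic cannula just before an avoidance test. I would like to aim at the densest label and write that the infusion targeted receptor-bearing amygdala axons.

Your CNO goes through a cannula at the terminals, so the thing you need to locate is the receptor within reach of that cannula. Staining the mCherry attached to hM4Di measures just that. Go ahead with your plan.

This stain causes trouble when people give the ligand systemically and use the labeled axons to list the outputs affected. The ligand then inhibits cell bodies, which can reduce output even through branches carrying too little receptor to see. Your infusion acts on receptors in the cortex, far from the amygdala cell bodies, and your claim does not depend on knowing everywhere those cells project. You have no need of an extra tracing group.

Take your coordinates from the dense prelimbic field, keep the infusion volume small to limit spread, and include the usual vehicle and receptor-free controls. After testing, stain each brain and confirm that the injector tip lay among labeled axons. You can then write, "CNO was infused into a prelimbic field containing hM4Di-mCherry-positive amygdala axons."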